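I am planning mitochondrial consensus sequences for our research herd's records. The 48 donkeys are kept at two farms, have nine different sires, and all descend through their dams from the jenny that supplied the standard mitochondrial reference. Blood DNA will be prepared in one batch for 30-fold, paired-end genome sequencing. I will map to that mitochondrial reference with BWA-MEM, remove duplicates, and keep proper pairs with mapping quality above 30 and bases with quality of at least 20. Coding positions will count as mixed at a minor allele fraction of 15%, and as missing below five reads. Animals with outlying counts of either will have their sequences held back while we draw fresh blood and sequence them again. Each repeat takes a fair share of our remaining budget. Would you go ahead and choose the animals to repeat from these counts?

A repeat is worth buying when the fault lies in the sample or the run, so what could give an animal high counts that fresh blood would merely reproduce? Distance from the reference is one possibility, because reads from a divergent maternal lineage can map poorly and leave gaps. Your pedigree removes it. All 48 inherited their mitochondria from the reference jenny and should differ from her by very little, whatever their sire or farm.

The sires do contribute nuclear copies of mitochondrial sequence, and with only a mitochondrial reference, reads from those copies can map with high quality. But at 30-fold coverage, a nuclear insertion supplies about 15 reads per position, or 30 if homozygous. Blood typically carries a hundred or more mitochondrial genomes per nucleated cell, which should give at least 1,500 reads. An insertion then contributes around 1 or 2%, well short of 15%. It would take many copies sharing the same difference to cross your threshold, which is possible but unlikely while the true mitochondrial reads are mapping well.

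That depth also makes five reads a very low bar. Duplicate removal uses both ends of a pair, so it should leave ample coverage, and the awkward control region repeats and the ends of the linearized circle lie largely outside the positions you count. Missing coding positions would therefore point to a badly underperforming sample or library. Many mixed positions would suggest foreign DNA or unusually poor mitochondrial recovery. Those are faults a new draw can fix, and preparing one batch reduces the chance of a processing difference between farms.

True heteroplasmy would persist on repeating, but it should affect only an occasional site. Since most animals will probably score zero, I would not regard one or two well-covered mixed positions as an outlying count.

Yes, I would go ahead and choose the repeats this way. I am fairly confident that clear outliers will be technical failures, and I expect you will have few to pay for.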